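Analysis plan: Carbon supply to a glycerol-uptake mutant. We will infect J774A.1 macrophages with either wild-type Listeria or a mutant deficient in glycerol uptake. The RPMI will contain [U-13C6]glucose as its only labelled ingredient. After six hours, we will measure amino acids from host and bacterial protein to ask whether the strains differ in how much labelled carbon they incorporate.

Glucose will remain at the normal RPMI concentration, about 11 mM, with the labelled form replacing the unlabelled form. Brief withdrawal is called for when 13C-glycerol is the tracer in this infection, because even 2.5 mM glucose then leaves amino acids unlabelled. Although our mutant concerns glycerol, our label comes from glucose itself, which labels both host and bacterial amino acids. Reducing it would only cut the tracer supply.

For each independent infection, we will analyse the two protein fractions separately and correct mass distributions for natural isotope abundance, checking the correction against unlabelled cultures. The primary outcomes will be 13C excess in bacterial alanine and aspartate. Host enrichment, host viability and bacterial counts will be tabulated alongside them to show whether the infections were comparable.

We will estimate the difference between strains with a confidence interval, treating each independent infection as one replicate. Both strains will be run at normal glucose, and the results will be reported as incorporation of glucose-derived carbon.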